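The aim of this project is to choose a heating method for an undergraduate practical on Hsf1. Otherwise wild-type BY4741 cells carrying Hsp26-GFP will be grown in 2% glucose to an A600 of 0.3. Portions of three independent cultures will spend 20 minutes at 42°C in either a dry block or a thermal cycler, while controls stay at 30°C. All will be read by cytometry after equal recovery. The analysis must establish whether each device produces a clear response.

Use Hsp26-GFP as the sole readout and compare each heated sample with its own control. For every culture, divide the background-corrected median fluorescence after heating by the corresponding value at 30°C. Report all three ratios for each device, together with their mean and spread.

A comparison of reporter types would be needed for a stress other than heat. Peroxide, for instance, can leave Hsp26-GFP nearly unchanged in this strain while inducing lacZ from a synthetic heat shock element. That split is not consistent from lab to lab, so it should be checked here if the practical ever gains an oxidant treatment.

The present design applies an acute heat shock to wild-type BY4741 in exponential growth. Synthetic and native reporters both respond strongly in that setting, and one is sufficient. If neither device gives a rise, culture density and the assay will be checked before repeating the run. Otherwise, we will adopt the device that gives the clearer and more consistent increase.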